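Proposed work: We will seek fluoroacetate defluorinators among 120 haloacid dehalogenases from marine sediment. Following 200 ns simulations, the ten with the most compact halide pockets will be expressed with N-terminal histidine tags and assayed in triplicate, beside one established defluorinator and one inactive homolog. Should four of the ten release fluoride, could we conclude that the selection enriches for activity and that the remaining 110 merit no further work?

Reviewer's response: Only candidates that pass the filter will ever be measured. Under that arrangement, even an uninformative filter appears to succeed, since any sample from a pool containing positives may include some. Its misses stay invisible, and a pair of controls can't show how much the two classes overlap.

Four hits would establish four active enzymes. They would be equally consistent with about four in ten of the whole collection being active, in which case you would be abandoning more than forty defluorinators while crediting the simulations for the few you kept.

There is a specific reason to expect little enrichment. Pocket compactness can seem discriminating among a few haloacid dehalogenases, but the distinction doesn't hold more broadly. Choosing the clades around your hits is also unreliable, because active and inactive enzymes are intermingled. Part of the specificity comes from beyond the active site, notably the C-terminal tail.

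I recommend ranking all 120 with a random forest trained on full-length alignments of experimentally labelled enzymes, using a model of the last 41 positions only as a cross-check. Compare it with a nearest-homolog baseline on clusters it hasn't seen. Its prospective record is short, so give seven or eight slots to varied high scorers and the rest to lower scores, confirm hits by ion chromatography, and retrain before deciding about the remainder.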